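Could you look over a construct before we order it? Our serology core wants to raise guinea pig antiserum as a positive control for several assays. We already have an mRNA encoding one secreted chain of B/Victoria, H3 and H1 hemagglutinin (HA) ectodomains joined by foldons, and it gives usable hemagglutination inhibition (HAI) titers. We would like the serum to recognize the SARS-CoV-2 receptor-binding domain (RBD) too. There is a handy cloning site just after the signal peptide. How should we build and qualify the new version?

Add the RBD at the C-terminus and leave B HA directly after the signal peptide. Your handy site would put a domain ahead of B HA, which can lower HAI against B and sometimes against the neighboring H3. Flanking foldons and long linkers do not reliably prevent this, so you could gain one control reactivity while weakening two others.

1. Fix the order as signal peptide, B, H3, H1, RBD. This is the most important decision. Influenza A HAs remain immunogenic downstream, and the RBD can raise binding antibodies from the last position. If you later need a second B HA, let it lead another chain, paired with an A HA.
2. Keep the whole HA ectodomains, and join the antigens with foldons flanked by glycine-rich linkers. Three foldons in a chain are workable.
3. Use a long linker, about 37 residues, after each foldon. Treat this as a default whose benefit is uncertain.
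4. Transfect cells and blot the medium to confirm that the full-length chain is secreted.
5. Immunize one group with the new mRNA and another with your existing one, matching dose and schedule. Keep each animal's serum separate until it has been tested.
6. Measure RBD-binding IgG and HAI against all three strains, since losses can appear away from the junction you changed.
7. For each strain, subtract the control group's mean log2 titer from the new group's to get d. The geometric mean titer ratio is 2^d. If the confidence limits for d are L and U, report 2^L to 2^U.
8. If the addition costs potency, co-formulate your existing mRNA with a separate RBD mRNA, starting at equal masses.

The ordering advice rests on limited mouse evidence with one B/Victoria strain, and the mechanism is unproven. Your own control group will tell you how well the design carries over to guinea pigs.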